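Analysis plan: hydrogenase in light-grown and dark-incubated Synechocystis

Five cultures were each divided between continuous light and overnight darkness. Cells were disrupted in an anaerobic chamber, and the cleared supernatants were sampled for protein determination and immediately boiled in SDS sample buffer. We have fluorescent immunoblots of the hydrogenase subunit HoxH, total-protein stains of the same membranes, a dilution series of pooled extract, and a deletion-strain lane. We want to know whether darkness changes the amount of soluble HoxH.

Cleared extracts can understate hydrogenase when the readout depends on continued catalysis, as in a long viologen assay. That is when anoxic desalting followed by reduced glutathione is useful. These samples were deliberately denatured, and their signal comes from antibody binding to HoxH regardless of its former activity. Standard quantitative blot analysis is therefore appropriate.

1. We will confirm that the band runs at the expected size and is missing from the deletion strain.
2. We will use the dilution series to establish the linear range, and rerun samples that fall outside it.
3. We will subtract local background and divide each band's intensity by the total-protein signal in its lane.
4. For each culture, we will calculate the log₂ ratio of dark to light signal, using lanes on the same membrane.
5. We will average the five log ratios, calculate a 95% t interval with four degrees of freedom, and convert both to fold changes.

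Repeat lanes will be averaged within cultures. The conclusion will concern soluble HoxH abundance.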